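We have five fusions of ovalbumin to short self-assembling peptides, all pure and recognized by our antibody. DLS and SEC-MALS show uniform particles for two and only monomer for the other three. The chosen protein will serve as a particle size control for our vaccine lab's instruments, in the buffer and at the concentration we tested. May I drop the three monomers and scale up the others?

Yes, go ahead with the two that form particles. Discarding apparent monomers is risky when you are choosing immunogens, because a fusion with no detectable assembly in buffer may still improve antibody responses in an animal. Your protein will be a size control under the very conditions you measured, so particle formation in that buffer is the property you need, and sizing tests it directly. Set the three monomers aside, scale up the other two, and choose between them on size distribution, storage stability and consistency between batches.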